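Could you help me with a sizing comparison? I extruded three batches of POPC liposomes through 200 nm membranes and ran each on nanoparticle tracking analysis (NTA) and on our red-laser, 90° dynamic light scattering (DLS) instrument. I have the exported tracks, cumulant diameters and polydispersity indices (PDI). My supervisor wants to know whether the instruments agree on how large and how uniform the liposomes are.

Fit each batch's tracks by iterative maximum likelihood, and leave the resulting distribution weighted by number. With fraction pᵢ at diameter dᵢ, calculate the mean m = Σpᵢdᵢ and relative variance RV = Σpᵢ(dᵢ − m)²/m². Compare m with the cumulant diameter and RV with PDI, then judge uniformity from both widths.

Although DLS weights by intensity, skip the thin-shell conversion of NTA to intensity weighting. It does little to reconcile the means and typically leaves RV about 40% below PDI, so a broad batch could look uniform.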